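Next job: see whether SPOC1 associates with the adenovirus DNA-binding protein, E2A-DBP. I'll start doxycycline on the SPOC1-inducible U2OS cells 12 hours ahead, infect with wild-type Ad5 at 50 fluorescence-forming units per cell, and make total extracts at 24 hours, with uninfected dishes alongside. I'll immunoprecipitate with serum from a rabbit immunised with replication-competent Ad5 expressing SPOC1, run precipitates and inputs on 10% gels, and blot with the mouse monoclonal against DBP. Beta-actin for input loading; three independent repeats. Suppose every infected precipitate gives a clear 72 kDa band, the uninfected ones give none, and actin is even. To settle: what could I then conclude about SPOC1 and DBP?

The rabbit was immunised with replication-competent Ad5, so its serum will recognise adenoviral proteins as well as SPOC1. DBP is an abundant, immunogenic early protein that can be made even where the virus replicates poorly. The serum therefore very probably contains antibodies that precipitate DBP directly, giving exactly this band with or without any association.

None of my controls separates those possibilities. Uninfected cells contain no DBP, actin only checks input loading, and three repeats would reproduce the same artefact. The monoclonal identifies the band as DBP but cannot say what pulled it down. I could conclude that the serum precipitates DBP from infected extracts, and nothing about its association with SPOC1.

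Change the antibody before starting: use one raised against purified SPOC1 or a peptide, with matched control IgG, and compare induced with SPOC1-depleted infected cells, checking DBP inputs. Add the reciprocal precipitation with the DBP monoclonal, and treat extracts with nuclease, since both proteins associate with DNA or chromatin. SPOC1-dependent recovery under those conditions would support an association.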